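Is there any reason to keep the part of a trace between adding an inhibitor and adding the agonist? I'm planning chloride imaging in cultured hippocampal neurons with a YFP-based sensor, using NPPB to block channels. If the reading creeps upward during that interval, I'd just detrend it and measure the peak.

**Best answer:** The creep would begin with NPPB, which itself raises the baseline in these neurons. Detrending could erase real chloride. Low external chloride largely prevents the rise, going by a few cells whose pH went unchecked.

Record at least four minutes of vehicle and 3–4 minutes of blocker alone. Repeat at 8 mM chloride, replacing NaCl and KCl with sodium gluconate (147.5 mM) and potassium gluconate (2.8 mM), and keeping CaCl₂ and MgCl₂ (2 mM each). Check pH and optics if the creep survives. Expect it to go, and then report it separately as probable chloride accumulation.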